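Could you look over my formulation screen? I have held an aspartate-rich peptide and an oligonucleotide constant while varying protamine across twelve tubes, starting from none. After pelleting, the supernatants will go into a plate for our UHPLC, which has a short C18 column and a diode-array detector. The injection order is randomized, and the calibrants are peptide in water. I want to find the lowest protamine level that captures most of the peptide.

Your screen varies something that can also affect the measurement. With little protamine present, an acidic peptide may be partly held in a reversed-phase system and released during the next injection. Calibrants and low-protamine samples can lose signal, while dilute samples following them gain it. Randomizing only scatters that error, and even 98% acetonitrile may leave it in place.

1. Transfer the supernatants off the particles before adding anything, because extra protamine could shift binding.
2. Give every well, calibrants included, 75 µg/mL added protamine by combining 190 µL with 10 µL of a 1.5 mg/mL stock.
3. Verify that the wells remain clear and that your short column resolves peptide from protamine. Otherwise, the addition is unsuitable as it stands.
4. Run a protamine-only blank after the strongest calibrant, and check that peptide area holds steady up to your highest total protamine. Raise the addition if the blank contains peptide or the area keeps climbing.
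5. Calculate the captured fraction as 1 − free/applied, using pre-addition concentrations.

This amount worked for a single peptide and instrument, so complete step 4 before committing the plate.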